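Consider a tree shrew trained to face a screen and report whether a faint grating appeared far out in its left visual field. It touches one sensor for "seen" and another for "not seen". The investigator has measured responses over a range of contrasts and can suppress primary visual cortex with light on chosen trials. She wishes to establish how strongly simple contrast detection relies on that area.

Above all, include trials on which the matching regions of both hemispheres are suppressed together. Mix these with right-only, left-only and unlit trials, using equal light per site and every contrast, including blanks.

The reason is that suppressing one hemisphere can alter the decision as well as the evidence, perhaps by unbalancing the two superior colliculi. Right suppression may encourage "not seen", while left suppression encourages "seen". The left hemisphere is then a misleading control, and even a comparison with unlit trials confuses reluctance with blindness. Bilateral suppression can restore the balance, leaving a far smaller deficit.

For each condition, regress the responses logistically on contrast. The intercept measures bias and the slope measures sensitivity. If intercepts and false alarms depart from unlit values in opposite directions unilaterally, and return bilaterally, take the remaining bilateral slope reduction as the visual contribution.

This reasoning rests on sparse evidence from mouse whiskers, and laboratories have not all agreed. Test the cancellation in your own animals, and record from cortex before interpreting spared performance.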